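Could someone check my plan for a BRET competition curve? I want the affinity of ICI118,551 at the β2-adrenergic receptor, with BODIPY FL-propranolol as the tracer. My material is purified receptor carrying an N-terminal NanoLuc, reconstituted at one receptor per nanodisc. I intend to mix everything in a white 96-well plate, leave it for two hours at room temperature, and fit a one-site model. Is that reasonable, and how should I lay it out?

Yes, your plan is fine as it stands.

This ligand pair does cause trouble in a similar-looking assay. In live HEK 293T cells overexpressing the receptor, with a separate membrane-targeted luciferase reporting bystander BRET, low ICI118,551 concentrations raise the signal after two hours at room temperature, even when internalization is blocked. That assay is incubated on ice. The possible explanations are extra receptor reaching the surface, tracer being freed from inside the cell, or receptors moving toward the luciferase.

You have purified receptors, each in its own disc with its own donor attached. There is no reserve of receptor to deliver, no cell interior to hold tracer, and no separate donor to move toward. Your signal follows occupancy of a fixed pool, so the usual procedure applies.

1. Dispense equal amounts of nanodiscs in assay buffer, keeping the receptor concentration well below the ligands' dissociation constants.
2. Obtain the tracer's Kd in this preparation from a saturation series, if you don't already have it.
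3. Add tracer at about its Kd, together with half-log dilutions of ICI118,551 from roughly 10 pM to 10 μM. Include the normal tracer-only wells and nonspecific wells containing excess unlabeled antagonist.
4. Incubate for two hours at room temperature.
5. Add furimazine, read both channels, and divide acceptor emission by donor emission to get R.
6. Calculate percent specific binding as 100 × (R − R_nonspecific)/(R_tracer-only − R_nonspecific).
7. Fit a one-site competition curve to obtain the IC50.

Run the plate on the bench as you intended, and report Ki = IC50/(1 + [tracer]/Kd).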